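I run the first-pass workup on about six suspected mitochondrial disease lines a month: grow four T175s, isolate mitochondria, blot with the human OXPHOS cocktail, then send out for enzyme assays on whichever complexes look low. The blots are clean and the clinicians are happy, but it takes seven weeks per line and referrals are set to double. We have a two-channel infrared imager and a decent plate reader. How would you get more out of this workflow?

I would drop routine mitochondrial isolation and blot whole-cell lysate, since growing four T175s probably accounts for much of your seven weeks. I would also stop letting the blot decide which enzymes get tested, because catalytic defects can leave every band normal. In fibroblasts with a mitoribosomal defect, COXII can also stay normal despite low complex IV activity, so a combined deficiency may pass for isolated complex I deficiency.

- Harvest one T25 or T75 and load 20 to 30 µg, heated to no more than 37 to 50 °C. Keep a sister flask expanding and freeze an early passage.
- Read the cocktail at 800 nm and a rabbit citrate synthase or VDAC1 antibody at 700 nm to correct for mitochondrial content. Batch patients with a control dilution series on each gel.
- Add rabbit anti-COX4 at 700 nm, separating it from nearby NDUFB8. It can fall when COXII doesn't, so never use it as the loading control.
- Bring citrate synthase and complex IV onto the plate reader for every line, using kinetic reads at 412 and 550 nm, then add complex II. One T75 will usually cover these, but check that the bandwidth suits the narrow cytochrome c peak.
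- Keep sending out complexes I and III, which are harder to measure in crude lysates. Request the full panel when clinical suspicion is strong, whatever the blot shows.

Before switching, compare both workflows on about ten known lines, including mild defects, and agree thresholds with the clinicians. Watch NDUFB8 and COXII for weak signal, and use a small digitonin enrichment if needed. A first report in two to three weeks is a reasonable target.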